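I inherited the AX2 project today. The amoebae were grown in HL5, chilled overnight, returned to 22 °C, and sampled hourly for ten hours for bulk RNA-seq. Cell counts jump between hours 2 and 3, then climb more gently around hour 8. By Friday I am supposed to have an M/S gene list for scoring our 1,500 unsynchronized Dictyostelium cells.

My instinct is to contrast hours 2–4 with 6–8, but that could give me the list backward. Ribosomal and other G2 growth genes already peak at hour 3, while normal M/S transcripts tend to crest at 5–7, ahead of the second division. So I will test 5–7 against 3.

Could I use hour 1 instead? It looks mitotic, but few M/S markers of undisturbed cells rise then, possibly because of the chilling. Hours 0–2 stay out.

These timings have thin support, so I need to check them. I will convert each gene to percentages of its total, retain those peaking more than 1.5 median absolute deviations above their median, and group them by peak hour. Hypergeometric overlaps with our single-cell cytokinesis and growth markers, against a background of shared genes, will settle the windows. My final genes must peak in the M/S window and significantly exceed the reference.

I want to see the score fall by hour 8, with little ribosomal contribution. For independent validation, I should ask about a PCNA reporter.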